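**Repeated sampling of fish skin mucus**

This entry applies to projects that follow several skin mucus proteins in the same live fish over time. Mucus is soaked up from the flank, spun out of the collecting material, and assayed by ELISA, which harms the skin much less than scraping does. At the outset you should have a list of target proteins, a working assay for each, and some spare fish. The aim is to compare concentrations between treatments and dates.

Most people pick one absorbent and use it for everything. However, each material retains different proteins, so uniform sampling can still give low or undetectable readings.

1. Shortlist several materials. For salmon, try medical wipes for specific IgM and gauze for complement C5, since each tends to lose the other protein and cotton loses both. These leads rest on few products and need checking.
2. Scrape about twenty spare fish, because the reference mucus must never have touched an absorbent.
3. Dispense 300 µL of each sample into one 0.45 µm centrifugal filter per material, using comparable amounts, and into an empty control filter. Splitting removes differences between fish.
4. Spin everything at 13,000 × g and 4°C for ten minutes, so that only the absorbent differs.
5. Quantify every target against a curve, keeping matched aliquots together to avoid plate effects.
6. Calculate 100 × absorbent concentration / control concentration. Assign each target a material with high recovery in weak and strong samples, since success with one protein does not predict another.
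7. Keep different materials in separate tubes, because pooling mixes their losses.
8. Retest when the protein, species or brand changes, as recovery may change too.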